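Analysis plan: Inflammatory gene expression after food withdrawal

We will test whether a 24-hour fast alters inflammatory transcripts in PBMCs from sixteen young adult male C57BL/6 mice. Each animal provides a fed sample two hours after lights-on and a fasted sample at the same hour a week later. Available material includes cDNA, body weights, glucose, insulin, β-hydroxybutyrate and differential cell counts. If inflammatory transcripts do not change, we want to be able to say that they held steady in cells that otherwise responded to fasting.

That conclusion depends on positive controls suited to mouse PBMCs.

1. We will define a transcriptional response as decreased Srebf1, Insig1 and Scd1, reflecting repression of the SREBP-1 pathway as insulin falls. The PPARα targets used in human PBMCs will not determine acceptance. In mice fasted for 24 hours, Cpt1a and Slc25a20 show no clear increase and Plin2 declines, so requiring induction could exclude valid data.

2. Because support for this panel is limited and results differ among laboratories, we will pilot it on spare cDNA. The pilot will check direction, estimate effect sizes and establish that fed expression is high enough to measure a reduction.

3. We will confirm that animals had been feeding before baseline sampling, since partial fasting could conceal repression.

4. We will verify the fast through lower glucose and insulin, β-hydroxybutyrate near 1 mM and weight loss of roughly 13%.

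5. We will calculate ΔCt as target Ct minus mean reference Ct, and each animal's ΔΔCt as fasted minus fed ΔCt. All three controls should have a group fold change, 2^(−mean ΔΔCt), below one. Individual mice will not be excluded for small decreases, which are expected when baseline expression is low.

6. If the physiological checks and the panel agree, we will accept the cohort even with flat Cpt1a or reduced Plin2. If the fast is verified but the panel is unchanged, we will investigate baseline feeding, detection limits and cell composition before interpreting a negative inflammatory result.

7. We will then report paired changes in inflammatory transcripts with confidence intervals, describing them as steady in responding samples only if the panel fell and the intervals exclude a meaningful change. Cell counts will accompany the results, because bulk PBMC measurements cannot distinguish regulation within cells from shifts in cell populations.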